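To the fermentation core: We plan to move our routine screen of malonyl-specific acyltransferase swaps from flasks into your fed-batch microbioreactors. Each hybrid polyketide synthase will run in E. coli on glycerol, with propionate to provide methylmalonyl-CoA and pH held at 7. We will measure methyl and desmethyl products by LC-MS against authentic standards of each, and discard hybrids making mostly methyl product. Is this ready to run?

Thanks for the plan. Most people would ask whether the products ionise equally, but your two standards take care of that.

My concern is that you will grade performance on a material whose supply nobody has checked. When such a supply runs low, whatever is under test takes the blame. Nematode researchers risk this when they use auxin to destroy a tagged protein: high doses from ethanol stocks thin the worms' bacterial food, for unknown reasons, so hunger may pass for an effect of protein loss.

Your feed boosts methylmalonyl-CoA, while the new domains must compete with fatty acid synthesis for malonyl-CoA. In propionate-fed batch cultures, that scarcity can make a malonyl-specific hybrid produce mostly methyl product. I suspect the same in fed-batch, in which case you would discard good domains.

Please pilot one hybrid first. Add matC and matB, which import and activate malonate, and compare hosts with and without them, each with and without malonate. Start from the batch recipe of 20 mM neutralised sodium malonate alongside 20 mM propionate, and watch growth. This can shift the batch product ratio over a hundredfold. If supply limits your reactors too, the desmethyl titre itself should rise when genes and malonate are both present. In that case, run the whole screen supplemented before discarding anything.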